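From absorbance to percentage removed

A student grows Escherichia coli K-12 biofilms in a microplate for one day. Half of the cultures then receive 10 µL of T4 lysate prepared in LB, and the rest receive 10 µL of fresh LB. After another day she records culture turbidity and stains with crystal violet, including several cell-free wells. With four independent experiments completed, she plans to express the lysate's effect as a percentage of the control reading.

Start with what the reader detects. Within its linear range, absorbance is a background b plus a constant k times the attached biomass. Cell-free wells estimate b, and subtracting it leaves a signal proportional to biomass.

Let m be the biomass in a well given only medium, so that its corrected signal is U = km. If live lysate multiplies biomass by f, treated wells give P = kmf. The aim is to recover f.

Now suppose that the control addition multiplies biomass by c, relative to plain medium. Control wells give C = kmc, so P/C = f/c. The familiar ratio recovers f only when c equals one.

That condition can fail when the control is heat-inactivated phage stock, which can increase biofilm by itself. With c above one, stimulation is understated and removal is overstated. Evidence for this is limited and inconsistent across laboratories, so anyone using heated wells (H) should analyze them as a separate treatment and measure H/U.

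This student's controls received an equal volume of fresh LB. Hence C = U and c = 1, and her planned calculation is correct. She proceeds as follows.

1. She subtracts the mean cell-free reading within each experiment.
2. She averages the lysate wells to obtain P and the LB wells to obtain U.
3. She computes f = P/U, and then percentage removal as 100 × (1 − f). A negative answer means that biomass increased relative to the control.
4. She reports the mean and spread of the four percentages, together with the exposure time.

The result describes the lysate as a whole, compared with untreated biofilm of the same age. Her turbidity readings show separately what happened to suspended cells. No baseline correction is needed.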